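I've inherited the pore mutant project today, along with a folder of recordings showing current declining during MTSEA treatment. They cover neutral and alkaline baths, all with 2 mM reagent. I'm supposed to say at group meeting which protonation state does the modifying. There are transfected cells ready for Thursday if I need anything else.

I need a second concentration first. At 2 mM, modification could be almost saturated, perhaps waiting on a slow protein movement. Losing ninety percent of the active form might then only halve the rate, and more thiolate needn't help.

On Thursday I'll run 0.1 mM at both pH values. I'll fit τ = τmin + b/C with the intercept free, trying charged and then neutral concentration as C, and favor whichever orders everything on one rising line. Saturation isn't established for pores generally, so my own intercept must show whether it matters here.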